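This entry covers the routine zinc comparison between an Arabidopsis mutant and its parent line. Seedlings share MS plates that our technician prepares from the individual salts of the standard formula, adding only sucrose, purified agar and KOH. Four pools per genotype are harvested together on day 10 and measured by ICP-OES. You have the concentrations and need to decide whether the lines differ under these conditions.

Compare the genotypes directly, using the data you have.

1. Accept the medium as prepared. Commercial MS can bring in citrate (50 µM in one product), lowering seedling iron and creating genotype gaps in zinc. That calls for a salt-built baseline with citrate tested separately, but our plates already come from individual salts and contain none.
2. Divide mean mutant zinc by mean parental zinc, and run Welch's t-test on the pools, because they are the independent replicates.
3. Record the recipe and harvest age, because the conclusion applies to those conditions.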